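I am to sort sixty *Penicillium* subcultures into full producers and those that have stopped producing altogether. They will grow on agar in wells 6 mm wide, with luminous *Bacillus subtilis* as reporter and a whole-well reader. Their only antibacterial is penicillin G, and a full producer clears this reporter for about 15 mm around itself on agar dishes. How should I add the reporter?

An agar overlay is customary, but it makes the result depend on delivery through a solid, and cells that receive nothing look unresponsive. Calcium dye injected beneath a kidney's capsule leaves the collecting ducts looking silent, probably because little gets to them. In antibiotic screens, the counterpart is a glowing rim that hides a producer, apparently because hydrophobic compounds move badly through agar. That is the reason for adding reporters in broth.

For that to happen, though, the antibiotic must fall short of the wall. Penicillin G diffuses readily, and its reach here is several times the well's radius. I'll use the ordinary overlay, read at 24 and 48 hours, and score as producers the wells that fall to instrument background.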